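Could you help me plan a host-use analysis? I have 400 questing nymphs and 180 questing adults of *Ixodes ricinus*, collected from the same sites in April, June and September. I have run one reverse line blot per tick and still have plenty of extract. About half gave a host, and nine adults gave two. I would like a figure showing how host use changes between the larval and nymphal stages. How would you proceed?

The biggest decision is how you label the adults. Their larval meal can remain detectable through two molts, and it may account for something like half of their detections. Since assays often miss meals, an adult with one host may be showing you only the older one. Calling it nymphal would make the two stages look more alike than they are.

1. Bring every extract up to three runs, because an aliquot can miss scarce template.
2. Use the questing nymphs, which have fed once, for your larval host panel.
3. Title the adult panel "larval or nymphal meal, stage unresolved." Do not sort detections into stages by band intensity or presumed host preference.
4. Retain both hosts in your nine mixed adults, provided negatives are clean and you have ruled out cross-hybridization. Look for contamination or interrupted feeding if an adult exceeds two hosts or a nymph exceeds one.
5. For each panel, count a host once per tick and divide by the total host detections. Call the results shares of detected meals, and do not weight them by blood DNA content.
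6. Compare detection rates and shares across your three months. DNA fades after molting, at rates that can differ by host, so a seasonal shift need not mean changed feeding.
7. Test any statement about nymphal hosts with (A − fL)/(1 − f). Here A is the host's share in adults, L is its share in nymphs, and f is the larval fraction of adult detections. This assumes comparable cohorts and detectability. Try a wide range of f, drop values giving negative shares, and keep only statements that always hold.
8. To name nymphal hosts directly, collect nymphs from animals.

Carryover is not well established, and laboratories disagree, so do not borrow a value of f. Check whether it occurs with your blot by testing adults whose two meals you know.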